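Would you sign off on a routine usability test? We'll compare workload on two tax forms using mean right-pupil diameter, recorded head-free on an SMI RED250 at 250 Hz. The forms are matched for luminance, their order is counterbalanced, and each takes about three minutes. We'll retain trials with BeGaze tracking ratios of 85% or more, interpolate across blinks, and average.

Two of your steps, screening and gap filling, trust the same automatic label. Whenever a label means "harmless, ignore this" and nothing limits what can receive it, a serious fault can pass through every stage that relies on it.

For you that label is "blink". Someone who leans towards the small print may vanish from the tracker for half a minute, pass your screen, and have the hole filled by interpolation. If one form provokes more leaning, you could mistake a difference in invented data for a difference in workload.

So add a step before running. SMI's tracking ratio deducts nothing for blinks, and there is apparently no ceiling on their length. More than a third of an eye's record can be absent at a rating of 98%.

Export the right eye's raw data and, before interpolation, calculate coverage as samples with a positive diameter and no blink label, divided by 250 times the trial's length in seconds. Real blinks last a few hundred milliseconds, so rejecting trials with one over 5,000 ms is a lenient start. Set a coverage floor from your own distribution, and report exclusions and median and minimum measured seconds for each form.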